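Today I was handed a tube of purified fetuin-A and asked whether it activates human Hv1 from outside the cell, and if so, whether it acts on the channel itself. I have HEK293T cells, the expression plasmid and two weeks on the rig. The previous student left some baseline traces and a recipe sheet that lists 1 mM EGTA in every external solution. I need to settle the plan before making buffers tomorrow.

I should test the protein in chelator-free bath and make EGTA a separate treatment. Suppressing trace zinc sounds prudent, but external EGTA alone brings Hv1 activation some 40 mV lower in these cells. Even albumin adds nothing on top of that, so the inherited recipe could give me a false negative.

My bath will be 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5, with no divalent ions added. The pipette gets the same salt and glucose with 100 mM Bis-Tris, pH 6.5.

Before any long series, I will compare bath alone, fetuin-A, 1 mM EGTA, and the two combined, all at one pH. I do not know how much masking to expect with this protein, and that will tell me. Albumin at 500 µM will be my positive control.

From −60 mV, I will step as far as +60 mV, for 1.5 s once every 10 s. Using the reversal potential Vrev, I get G = I/(V − Vrev). Fitting G = Gmax/[1 + exp(−zF(V − V½)/RT)] then gives each half-activation voltage.

Suppose fetuin-A works only without EGTA. It might be removing metal, or EGTA might have saturated the gating change. I will therefore try H140A, whose zinc affinity is roughly thirtyfold lower. An undiminished response there would count against zinc removal as the explanation.

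Next I will look for a contact site through S3–S4 loop mutations and swaps with an unresponsive homolog. I must be careful with H193, since changing it also disturbs zinc coordination.

Finally, I want independent evidence of association from FRET, with and without EGTA, alongside an unrelated protein of comparable mass. Nobody has settled how chelators move gating, so metal removal could still play a part. Until the mutants and FRET agree, I will report any shift as activation and leave binding open.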